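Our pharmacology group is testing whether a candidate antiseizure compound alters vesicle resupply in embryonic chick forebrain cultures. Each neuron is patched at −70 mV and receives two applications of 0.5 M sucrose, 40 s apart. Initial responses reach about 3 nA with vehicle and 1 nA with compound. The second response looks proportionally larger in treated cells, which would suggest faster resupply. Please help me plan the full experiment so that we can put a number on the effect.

Your unequal response sizes could produce that pattern without any change in resupply. Hypertonic sucrose can increase access resistance between applications, and larger currents then lose more driving force. Suppose uncompensated resistance climbs from 7 to 14 MΩ. With a driving force V of 70 mV and first peak I, full refilling gives a peak ratio of 1/(1 + I × ΔR/V), or 0.77 for vehicle and 0.91 for compound. Charge ratios usually shift less. A doubling is only a tentative guide, so build the experiment around measuring the change.

First, and above all, precede each application by about 100 ms with a 5 mV negative step. Calculate access resistance as step amplitude over peak capacitive current. Readings that merely bracket the recording can overlook a temporary increase.

Second, write down exclusion thresholds before collecting data, and compensate series resistance as far as is stable. Report the two resistances and their ratio for both treatments.

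Third, find each response's voltage error by multiplying current by uncompensated resistance R. At your amplitudes it will probably be appreciable, so transform the magnitudes at every time point with I/(1 − I × R/V), subtract the sustained component, and integrate. See whether the compound's advantage survives. This only tests sensitivity, as it presumes a linear conductance and neglects dendritic clamp errors and resistance drift during the application.

Fourth, examine whether recovery falls as I × ΔR grows. If so, bring vehicle responses down to about 1 nA with a slowly dissociating receptor antagonist and see whether their ratio rises too.

Fifth, interleave the treatments under matching conditions and verify comparable resistance changes, remembering that these will not cancel while amplitudes differ threefold.

Finally, express the effect as a difference in relative charge recovery at 40 s. An absolute refilled fraction would also require showing that sucrose empties the pool and that receptor responsiveness has fully returned.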